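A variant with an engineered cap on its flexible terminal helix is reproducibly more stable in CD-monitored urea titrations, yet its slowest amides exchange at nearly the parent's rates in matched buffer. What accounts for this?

Most likely, the cap stabilizes its own helix much more than the core. Ellipticity at 222 nm reports on every helix, whereas the slowest amides report on the last structure to open. A helix that melts on its own can shift the titration while barely changing core exchange.

The quickest check uses data you already have. Calculate opening free energies as RT ln(kint/kobs), using sequence-specific intrinsic rates, and compare the largest with the urea value for each protein. Then consider these possibilities in order:

- The two-state fit exaggerates the global gain. Helix melting and core unfolding can merge into one smooth, reproducible curve. A fraying helix can also distort the native baseline, and small m-value errors grow on extrapolation. Compare midpoints, try a shared m-value, and repeat with fluorescence or near-UV CD to follow the core. A much smaller shift there would support this explanation.

- The core exchanges through partial or local openings. Opening energies clearly below the urea value in both proteins point to this. Repeat exchange at several urea concentrations below the transition, where a globally stabilized variant should pull ahead as global unfolding takes over.

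- The helix persists in the unfolded state in water but melts in urea, so in water the cap stabilizes the closed and open forms equally. This also fits if the parent's two energies agree and only the variant's diverge. Compare capped and uncapped helix peptides by CD, with and without urea. If confirmed, the gain in water is smaller than the titration implies.

- Exchange is in the EX1 regime, mainly a concern at high pH or temperature. Rates then report only opening and miss a cap that speeds refolding. Lower the pH by one unit, which should slow EX2 exchange tenfold, and if it doesn't, compare the proteins under cooler, more acidic conditions.

The mismatch alone doesn't prove the cause, so I would run the titration with a core probe first, then the exchange series in urea. Expect any larger effect near the cap, and use carbon chemical shifts or CLEANEX-PM to see it, because that helix's amides probably vanish in your dead time.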